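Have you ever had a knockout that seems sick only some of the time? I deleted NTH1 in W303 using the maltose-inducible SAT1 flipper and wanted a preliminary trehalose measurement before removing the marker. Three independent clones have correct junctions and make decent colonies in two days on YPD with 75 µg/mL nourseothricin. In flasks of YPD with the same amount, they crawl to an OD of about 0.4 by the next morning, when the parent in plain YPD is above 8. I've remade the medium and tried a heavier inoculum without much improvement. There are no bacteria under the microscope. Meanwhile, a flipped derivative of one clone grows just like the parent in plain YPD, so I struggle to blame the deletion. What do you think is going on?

My best bet is the nourseothricin broth. W303 with the MAL2 SAT1 flipper still integrated grows poorly in it, even when it grows well on selective agar. The Candida MAL2 promoter is leaky in S. cerevisiae, so FLP may keep excising the marker and producing sensitive cells, though that explanation is unproven.

I'd flip the other two clones and use all three flipped derivatives. Until then, keep marked clones on your selective plates. A short, drug-free culture will do for a preliminary measurement, since cells that lose the marker still lack NTH1. Replica plating onto drug will reveal marker loss.

To confirm, start the parent, a marked clone and its flipped derivative at OD 0.05 in YPD with 0, 25 and 75 µg/mL. The marked clone should recover without drug. If it stays slow, suspect the cassette itself.

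Measure trehalose in drug-free cultures at matched growth phase, since stress and glucose exhaustion both raise it.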